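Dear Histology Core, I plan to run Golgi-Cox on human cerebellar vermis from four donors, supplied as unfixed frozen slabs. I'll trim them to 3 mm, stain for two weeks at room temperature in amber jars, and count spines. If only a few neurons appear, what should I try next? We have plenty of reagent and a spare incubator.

Your plan leaves chemically active material standing for a long time, and such material drifts steadily away from its starting state. Even refrigerated peptide–RNA particles, used to deliver genes, can become less toxic over weeks, probably because loose peptide gets bound up.

Your drift is destructive. The tissue's own enzymes resume work on thawing, probably before the stain reaches the interior. Sparse labelling would look like poor penetration and tempt you towards that incubator, which would destroy still more.

Go colder, preferably from the outset. Unfixed frozen brain digests itself at room temperature, and you can expect only about a quarter of the neurons obtainable near 0 °C. Immerse barely thawed slabs in chilled solution and keep the jars in ice water, in darkness. Renew the solution on days 1, 8, 15, 22 and 28, and finish on day 30, since two cold weeks leave spines underfilled. Visible dendrites will be somewhat shorter, but spines will be far more numerous.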